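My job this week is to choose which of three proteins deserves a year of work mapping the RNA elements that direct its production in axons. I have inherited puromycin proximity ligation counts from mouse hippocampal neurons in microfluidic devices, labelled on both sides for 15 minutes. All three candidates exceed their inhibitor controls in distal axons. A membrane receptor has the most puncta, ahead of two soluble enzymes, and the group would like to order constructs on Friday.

Before ranking these, I need to know where each was made. Labelling cell bodies alone can put signal into axons 750 µm away within this pulse length. Our leading candidate might simply be exported efficiently, leaving us with no axonal translation to map. The inhibitor would abolish that signal too.

I will hold the order and repeat each target with puromycin confined to axons (A), confined to the somatic side (S), and confined to inhibitor-pretreated axons (B). The dosed side gets less medium, pulses match, and fixation follows immediately. Cell bodies must be virtually empty in A and labelled in S. I will score puncta per tubulin-positive axonal area at matched distances in independent cultures.

A candidate qualifies if A exceeds B, more convincingly if A also exceeds S. Its puncta should also fall after about 24 hours of axon-only siRNA. If (S − B)/(A − B) is large, I will retry with a shorter pulse. I won't subtract S, since A involves no labelled cell bodies.

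The evidence for crossover is narrow, and soluble proteins may show less, so each candidate needs its own measurement.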